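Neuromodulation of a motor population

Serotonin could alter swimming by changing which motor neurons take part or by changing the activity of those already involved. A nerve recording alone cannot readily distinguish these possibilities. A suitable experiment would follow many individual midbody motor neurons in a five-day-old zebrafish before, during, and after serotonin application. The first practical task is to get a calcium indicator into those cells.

Although muscle covers the cord and nerves, cutting it away is a demanding operation that loading does not require. Between four and six days after fertilization, skin removal is enough for an acetoxymethyl (AM) ester dye to label most nearby midbody motor neurons.

Make a stock of 50 µg Calcium Green-1 AM in 20 µL of 1:4 Pluronic F-127:DMSO. Skin both sides of the anesthetized larva's midbody, apply a 1:50 dilution for an hour, and rinse thoroughly with zebrafish Ringer's solution. With the fish paralyzed and the anesthetic gone, imaging at 20 Hz during motor nerve recording reveals swim-related signals.

Estimates of coverage come from a substitute, Rhod-2 AM, which can be checked against GFP-marked motor neurons. It enters roughly 85% of them, and about one dyed cell in twenty lacks the marker. Whether the green dye matches those proportions remains open.

For the serotonin experiment, keep the musculature whole, load once, and follow the same cells through baseline, drug, and washout, with vehicle-treated larvae as controls.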